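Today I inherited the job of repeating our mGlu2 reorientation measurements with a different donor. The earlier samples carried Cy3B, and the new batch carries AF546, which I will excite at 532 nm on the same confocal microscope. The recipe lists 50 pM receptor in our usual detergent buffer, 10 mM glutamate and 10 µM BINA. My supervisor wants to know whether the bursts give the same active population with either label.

A donor swap makes me ask whether the ligand will be lit differently. BINA becomes a nuisance when excitation moves to 488 nm, where it adds background that can obscure single receptors. That is why an AF488 sample would get 1 µM.

My AF546 is excited at 532 nm, though, and 10 µM BINA works at that wavelength with both this dye and Cy3B. Changing the label on the protein does nothing to the light emitted by free ligand. I have no reason to alter the dose, and keeping it makes the two series directly comparable.

I will prepare the samples as written and take the ordinary buffer blanks. For each condition and detector, I will subtract the background rate multiplied by burst duration from the raw counts. Then I will apply the correction factors for the new dye pair and fit the histograms. The peaks may sit at different efficiencies because the Förster radius depends on the dyes, so my answer will come from the fraction of molecules in each state.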